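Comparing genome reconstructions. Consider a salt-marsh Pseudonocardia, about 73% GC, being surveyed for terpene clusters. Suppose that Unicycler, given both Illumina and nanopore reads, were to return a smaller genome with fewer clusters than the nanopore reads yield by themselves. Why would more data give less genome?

Unicycler starts from short reads, and above about 70% GC such hybrids can omit whole clusters despite abundant long reads. The cause is unsettled: Illumina coverage may fail at extreme GC, or the software may collapse or discard repeats.

Because outcomes vary between laboratories, each strain needs checking. Polish the long-read assembly with short reads where necessary, then align the two by nucleotide sequence. If the extra regions have continuous long-read coverage and are neither contaminants nor duplicated ends, survey the long-read assembly, supplemented with read-supported sequence exclusive to the hybrid.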